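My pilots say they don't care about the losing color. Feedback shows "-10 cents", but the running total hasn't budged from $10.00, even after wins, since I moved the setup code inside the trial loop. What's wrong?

Your setup code almost certainly includes the line that sets the balance to $10.00, so it now resets on every trial. The "-10 cents" message still appears because it depends only on the current trial's outcome.

Move that line back so that it runs once, before the loop. Inside the loop, work out the outcome, add it to the balance, rebuild the total's text, and then draw the feedback. In PsychoPy Builder, the starting value belongs in Begin Experiment and the update in Begin Routine of the feedback routine.

A reset alone would often show $9.90 or $10.10, so a constant $10.00 suggests that the text is also built before the update, or shown after the next reset. Print the balance at the start of each trial and after the outcome:

- If it changes and then returns to 10.00, the reset is still in the loop.
- If it accumulates but the screen stays the same, refresh the text after the update. In Builder, set the text to update every repeat and put the code component above it.
- If it never changes, the outcome isn't being added to the variable you display.

Check what else moved with the setup code. If the color assignments are reshuffled on every trial, there was no consistent losing color to learn, and if the data file is recreated, you may be overwriting trials. If it gets tangled, restore the earlier version and move only the lines you need.

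I wouldn't increase the penalty yet, since your pilots could see that losing cost them nothing. Run 20 trials yourself with wins, losses and timeouts, and check the total by hand, storing it in whole cents to avoid rounding errors. Then try fresh pilots, and recalculate any payments owed to the earlier ones from their logs.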